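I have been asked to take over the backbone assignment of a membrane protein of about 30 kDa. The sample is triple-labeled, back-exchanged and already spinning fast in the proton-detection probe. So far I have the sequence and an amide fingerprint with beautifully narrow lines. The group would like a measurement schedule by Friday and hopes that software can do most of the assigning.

A hasty schedule would treat narrow lines as proof that six standard 3D spectra will suffice, and I could end up with only a quarter of the residues assigned. Those spectra associate carbons solely by their common amide. In a chain this long, even sharp amides coincide, and many possible neighbors have similar carbon shifts.

Friday's schedule therefore needs eight spectra. After (H)CANH, I will briefly test the longer transfers. If they are strong enough, my extra pair will be 4D (H)COCANH and (H)(CO)CACONH, which keep CO and CA together in each link. My alternative is 3D (H)N(CA)(CO)NH with (H)N(CO)(CA)NH, which lets me walk between nitrogens without matching carbons.

Either pair might double what FLYA assigns, while piling on more spectra probably won't help much. That expectation has a narrow basis, so I will feed in subsets of my peak lists and watch for a plateau. Then I will inspect every automated stretch and continue manually. Amides that never regained a proton will stay invisible whichever pair I choose.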